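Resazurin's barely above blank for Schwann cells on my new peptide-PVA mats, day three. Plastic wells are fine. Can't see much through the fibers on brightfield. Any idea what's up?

My best bet is that the cells never attached firmly. PVA holds very little adhesive protein, so if the peptide washed out or is buried, they get lost at the first medium change.

The quickest check is to seed fresh mats and stain with calcein AM and ethidium homodimer at 4 and 24 hours. Shake at 50 rpm for 10 minutes first, since cells stick weakly even to plain PVA. Image with the cell side facing the objective, and include a cell-free mat, since crosslinked fibers can fluoresce. These are the causes I'd consider, in order:

1. Poor attachment will show as few cells or rounded live clumps, often with healthy cells on the surrounding plastic. Hold the mats down with rings, seed in 20 to 50 µL, and allow two hours in a humid incubator before topping up. Also coat some with 0.01% poly-L-lysine followed by 10 to 20 µg/mL laminin. If only the coated mats work, suspect peptide loss, since blended peptide leaches even from crosslinked fibers. If yours are PVA/poly(acrylic acid)/glutaraldehyde cured in HCl vapor, help retain it by soaking fresh mats in 1 M NaOH (corrosive) for 12 hours before any washing, provided the peptide tolerates alkali. Then rinse with medium until the pH matches fresh medium. Otherwise, consider covalent coupling.

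2. Toxicity from leftover crosslinker or acid is next, especially if you used glutaraldehyde. Soak a mat in medium for 24 hours and put that medium on cells growing on plastic. If they suffer, wash the mats longer. For glutaraldehyde, quench with 0.1 M glycine for an hour, after any NaOH step, and wash overnight in several changes of PBS. Do this even if the extract is harmless, because bound aldehydes can kill on contact.

3. The assay may be missing live cells if the stain shows plenty of them. Incubate already reduced, pink resazurin medium with and without a cell-free mat. A lower signal with the mat means it is retaining dye, so switch to a DNA assay such as PicoGreen. Otherwise, extend the incubation to four hours and read the supernatant in a separate plate.

For the next run, try 20,000 to 50,000 cells per square centimeter and include identically treated plain PVA to see whether the peptide helps at all. Move the mats to fresh wells before adding resazurin so that cells on the plastic don't count.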